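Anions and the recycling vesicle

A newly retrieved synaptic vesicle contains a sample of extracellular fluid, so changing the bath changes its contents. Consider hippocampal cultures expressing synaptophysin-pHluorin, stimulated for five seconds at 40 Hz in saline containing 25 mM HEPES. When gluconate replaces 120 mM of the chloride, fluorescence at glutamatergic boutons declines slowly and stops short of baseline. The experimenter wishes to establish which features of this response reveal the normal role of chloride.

Changing a single ingredient seems rigorous, but chloride removal also makes the final pH sensitive to trapped buffer. Gluconate can leave a plateau in 25 mM HEPES that disappears in 5 mM, or when methanesulfonate is the substitute. A HEPES-matched chloride control cannot reveal this.

The sound design therefore uses six baths: chloride, gluconate and methanesulfonate, each at both HEPES concentrations. Introduce them shortly before recording to limit cytosolic changes, and analyse GABAergic boutons separately using a luminal VGAT antibody. Since substitution reduces amplitudes, normalise each trace between baseline and the end of stimulation. Fit an exponential with a free plateau.

To separate acidification from retrieval, rapidly apply MES saline at pH 5.25 as stimulation ends, image at about 5 Hz, and fit the protected fluorescence. An unstimulated quench gives background and exchange speed. Expect control time constants around five seconds at room temperature.

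Credit chloride only with effects that survive both substitutes and both buffer levels. Slower acidification is the expected survivor, although the evidence base is narrow. A plateau that persists throughout calls for examining retrieval, free calcium and a true chloride requirement.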